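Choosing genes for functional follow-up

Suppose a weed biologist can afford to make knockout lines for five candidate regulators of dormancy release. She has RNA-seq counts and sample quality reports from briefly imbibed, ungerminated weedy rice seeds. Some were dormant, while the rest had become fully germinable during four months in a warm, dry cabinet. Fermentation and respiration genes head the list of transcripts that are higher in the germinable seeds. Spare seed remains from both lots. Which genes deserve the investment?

Before ranking anything, plot the RNA Integrity Number (RIN) by treatment. Months of warm afterripening can leave perfectly germinable seeds near 6 or 7 while dormant seeds score 8 or 9, and the difference survives early water uptake. Ranking by fold change therefore mixes dormancy release with probable storage damage.

If the stored replicates are uniformly lower and the dormant ones are intact, keep them all and regard the gap as part of the treatment. Filtering at RIN 7 could delete one side of the comparison. Adding RIN as a covariate can erase real differences, because it nearly duplicates the group label.

Next, incubate spare seeds from both lots for several days at a temperature too cold for germination, and sequence them with the same library method. Compare expressed gene counts, the most abundant transcripts and clustering. If both stored groups have low RINs but only one diverges strongly, degradation is unlikely to drive that divergence, although individual transcripts may still be biased.

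Only then choose candidates, remembering that fermentation and respiration genes may reflect recovery from storage. The two-unit figure rests on limited red rice evidence, so rely on the gap in your own reports.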